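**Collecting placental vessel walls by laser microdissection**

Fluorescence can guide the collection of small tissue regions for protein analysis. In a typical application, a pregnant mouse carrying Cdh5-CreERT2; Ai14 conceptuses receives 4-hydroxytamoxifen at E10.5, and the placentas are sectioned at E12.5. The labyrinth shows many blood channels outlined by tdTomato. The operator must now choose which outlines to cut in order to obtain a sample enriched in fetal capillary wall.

Cutting every red outline would also collect the walls of maternal blood spaces. Besides endothelium and roughly 70% of hematopoietic progenitors, this pulse marks sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast layer I. The MCT4-positive layer II stays unlabeled between the two red compartments.

Prepare confocal guide images of tdTomato with MCT1 and MCT4, and stain neighboring sections for Endomucin. Select only Endomucin-positive walls on the fetal side of the MCT4 band. Because evidence for this pattern is limited, confirm it in the guide sections before cutting.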